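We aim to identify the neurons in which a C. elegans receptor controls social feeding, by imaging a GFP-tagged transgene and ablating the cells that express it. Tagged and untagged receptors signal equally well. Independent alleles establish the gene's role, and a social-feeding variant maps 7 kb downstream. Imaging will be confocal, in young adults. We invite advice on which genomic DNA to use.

Review: Interference from GFP is the obvious concern, but the tagged receptor signals normally.

I would think harder about copying a gene whose control evidently reaches outside it. A mapped variant reveals one regulatory position, and leaves any invariant ones undiscovered. A copy lacking those can be expressed in only part of the true pattern.

A reporter ending just past your variant might thus light up convincing neurons while omitting those that govern social feeding, and you would ablate the wrong cells.

Don't let the mapped site set the construct's length. Start with overlapping fosmids carrying the tagged gene and, as a first estimate, 25–40 kb on each side. Inject them into the mutant at about 10 ng/µL each. Test social feeding three times in each of three lines, against single fosmids, a compact reporter and marker alone. Trim only once you have rescue, and choose ablation targets only from lines that restore the behavior.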